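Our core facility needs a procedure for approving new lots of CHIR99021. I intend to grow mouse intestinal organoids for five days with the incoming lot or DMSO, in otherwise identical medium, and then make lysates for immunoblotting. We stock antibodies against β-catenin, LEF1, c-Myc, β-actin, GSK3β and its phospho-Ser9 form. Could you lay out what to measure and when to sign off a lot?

Build the approval around proteins downstream of the kinase, and set no specification for total GSK3β.

The obvious specification would be an unchanged total band, since the compound inhibits activity. Yet in embryonic goose skin it lowers that band for days, after which the signal recovers or overshoots. Nobody knows why, and a fall is not established in cultured mammalian cells. For organoids you can count on neither a steady band nor a weaker one, so establish their behavior before writing the procedure.

1. Grow replicate cultures with DMSO and with a lot you already trust, using your working concentration and the full five days.
2. Load comparable amounts of protein, record a total-protein stain, and probe for GSK3β, β-catenin and β-actin.
3. Divide the GSK3β and β-catenin signals separately by β-actin. Use the stain to check that actin itself hasn't moved. Never normalize to GSK3β.
4. Compare treated β-catenin with the spread of the DMSO cultures. GSK3 marks this protein for destruction, which makes a rise the first criterion to try, but you need to see it separate the groups in your medium.
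5. If separation is unclear, try LEF1 and c-Myc. Both rise in treated goose skin, and they need the same check in organoids.
6. If you probe phospho-Ser9, record that band and the total beside any ratio. A constant phospho signal over half the total gives twice the ratio. If your total proves steady, ratio changes do reflect the phospho band under these conditions. Even then, keep Ser9 out of the specification, because an ATP-competitive inhibitor does not depend on it.

Once you have a downstream readout that separates the groups, test each incoming lot against its own DMSO cultures. Sign off when it produces that rise with comparable loading, whether total GSK3β is lower, level or higher.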